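Seeing bloodstream trypanosomes grow normally after a knockdown, a hasty reader would call their mitochondrial ATPase intact. Yet these parasites can spare most of that enzyme. The loss shows clearly when a drug restricts its fuel, possibly because the few remaining copies cannot cope.

Similarly, hybrid male fruit flies given a chromosome segment from a donor species may still refuse all donor females, although their preference has shifted. Refusal probably rests on several overlapping cues. Offering less objectionable hybrid females exposes the change.

In both cases, a real change stays hidden, probably because less than the normal drive sustains the whole outcome.

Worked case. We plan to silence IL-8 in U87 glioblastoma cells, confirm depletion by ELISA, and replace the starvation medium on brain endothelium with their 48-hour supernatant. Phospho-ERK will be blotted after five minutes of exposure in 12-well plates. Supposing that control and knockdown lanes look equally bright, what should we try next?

Here, too, the verdict rests on one easily satisfied test. Residual IL-8 corresponds to the surviving ATPase, and factors such as Gro-α and VEGF to the flies' overlapping cues. Together they would probably saturate ERK, so abandoning IL-8 could mean discarding a real contributor.

Because full-strength tumour medium can conceal even an efficient knockdown, the next experiment is a titration. Test control medium from neat to 1:100, and further if the response holds. Choose a dilution just below the plateau and well above baseline. For this pairing, start near 1:20, or 50 µL plus 950 µL of serum-free medium per well. Fix the dilution before replicating, and apply it to both media, expecting only a partial fall in phospho-ERK.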